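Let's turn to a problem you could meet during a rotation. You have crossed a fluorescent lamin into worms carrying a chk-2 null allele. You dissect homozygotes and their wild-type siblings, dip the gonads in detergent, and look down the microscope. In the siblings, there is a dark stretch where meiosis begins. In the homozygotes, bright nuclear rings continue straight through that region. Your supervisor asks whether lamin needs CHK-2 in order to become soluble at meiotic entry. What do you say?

First, ask when a detergent test could fool you. It happens when some phosphorylation survives, perhaps because only a couple of sites are mutated. Lamin may then wash away normally although it never shifts properly into the nuclear interior. Before calling such a mutant normal, you would need rim-to-interior ratios from unextracted gonads.

Now look at what we have. The allele is a null, and the rings stay put. The detergent has already exposed the defect, and solubility is exactly what you were asked about. So go ahead and put numbers on the ordinary assay.

Take animals of the same age and process both genotypes together. Set aside some gonads without detergent, so you know that the dark stretch had lamin to lose. Give the rest five minutes in PBS containing 0.5% Triton X-100, then ten minutes in 2% formaldehyde. Wash them, and get your images within a day, keeping the settings constant.

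Next, choose your nuclei. In the siblings, crescent-shaped chromatin marks meiotic entry. Worms without CHK-2 lack those crescents, so use the corresponding position along the gonad, ideally backed by a meiotic marker. Measure rim brightness there and in the mitotic region, and subtract background. Divide the meiotic mean by the mitotic mean and multiply by a hundred. Each gonad gives you one percentage, and those are the replicates you compare between genotypes. Let the scatter in a pilot tell you how many you need.

Check, too, that the siblings' rings return by mid-pachytene, which tells you the treatment was selective. If they do, and the nulls reliably retain more early meiotic lamin, tell your supervisor yes. You haven't shown that CHK-2 phosphorylates lamin directly, and you haven't measured stiffness, but you have answered the question.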